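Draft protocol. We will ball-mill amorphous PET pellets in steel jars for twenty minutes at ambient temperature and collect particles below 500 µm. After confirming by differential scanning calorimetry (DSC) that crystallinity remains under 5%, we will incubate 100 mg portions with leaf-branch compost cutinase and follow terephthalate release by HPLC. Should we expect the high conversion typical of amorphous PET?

Comments. The forecast assumes that material which survives prolonged impact without crystallising has survived unaltered. Yet mechanical treatment can restrict a polymer's chains without ordering them, and restricted chains are harder for an enzyme to attack.

Your uncooled jars could do this, probably through frictional heat, so the powder may meet your specification and still digest poorly. Conversion could be as little as half that of cold-milled powder, although evidence for that figure is thin and particle size may contribute. You would then underrate the cutinase.

Grinding can change mobile amorphous PET into rigid amorphous PET with no rise in crystallinity. Only the mobile kind adds to the heat-capacity step at the glass transition, so amend the protocol as follows.

1. Reserve unground pellets. Pre-freeze the rest in liquid nitrogen and keep them cold while milling.
2. Dry pellets and powder at room temperature. Scan each in triplicate at 10 °C/min, using the first heating.
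3. Extrapolate both baselines to the transition's midpoint. Divide their separation in W/g by 0.167 K/s to get ΔCp.
4. Divide ΔCp by 0.405 J/(g·K) for the mobile fraction. Whatever is neither mobile nor crystalline is rigid.
5. Use the powder only if all three fractions match the pellets within measurement uncertainty.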